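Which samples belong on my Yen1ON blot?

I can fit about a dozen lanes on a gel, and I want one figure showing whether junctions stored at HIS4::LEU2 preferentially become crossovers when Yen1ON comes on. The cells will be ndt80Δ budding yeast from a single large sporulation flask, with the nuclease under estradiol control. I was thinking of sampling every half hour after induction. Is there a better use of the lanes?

A single induced series could give you a ratio that you would wrongly assign to stored junctions. Arrested cells are still breaking their DNA, and this tilts Yen1ON's products toward crossovers. It also supplies background noncrossovers that can obscure the tilt. Without new breaks, the products are close to evenly divided.

Run an uninduced pilot first. Flat products and near-background breaks would make the problem unlikely, but expect noncrossovers to climb. In that case, use REC104-FRB anchor-away cells, in which rapamycin ends break formation.

Divide the flask at seven hours, once synapsis is mostly complete, into 1 µg/mL rapamycin and DMSO. Divide both again at eight hours into 4 µM β-estradiol and vehicle. Load the two eight-hour samples and all four cultures at ten and twelve hours, which takes ten lanes.

The rapamycin-only lanes should plateau. Calculate crossovers gained over noncrossovers gained from eight to twelve hours, using induced minus uninduced gains for DMSO. Show both ratios, and base your statement about stored junctions on the induced rapamycin lanes.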